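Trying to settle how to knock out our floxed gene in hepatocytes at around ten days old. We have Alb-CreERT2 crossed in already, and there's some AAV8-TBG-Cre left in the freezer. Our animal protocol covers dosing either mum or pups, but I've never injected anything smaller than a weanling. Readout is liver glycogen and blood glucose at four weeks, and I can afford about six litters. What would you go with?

I'd use the Alb-CreERT2 and give tamoxifen directly to the pups. The cross is ready, every litter supplies controls, and you avoid staking six litters on an old virus stock.

1. Breed flox/flox Cre-positive to flox/flox Cre-negative mice. Six litters should give roughly 18 to 20 of each genotype.
2. Dissolve tamoxifen at 10 mg/mL in corn oil at 37°C, protected from light.
3. Give every pup 50 mg/kg intraperitoneally on P9, P10 and P11, which is 25 µL for a 5 g pup. Controls need it too, because tamoxifen affects liver metabolism.
4. Have your vet or a technician supervise the first session. Use a 29G or 30G insulin syringe, enter the lower abdomen at a shallow angle, and pause before withdrawing to limit leakage. Keep pups warm, rub them with home bedding and weigh them daily.
5. Treat the first litter as a pilot, checking liver mRNA or protein at four weeks. DNA deletion will look incomplete because non-hepatocytes keep the allele. If knockdown is poor and growth is normal, extend to five doses.
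6. Wean at a fixed age and collect at the same time of day with the same feeding status, recording sex. An overnight fast will nearly empty normal glycogen stores. Read tail glucose before anaesthesia, then snap-freeze the same lobe immediately.

If injecting proves awkward, feed the same dose slowly from a pipette tip, provided your protocol covers that route. Dosing mum, typically 1 to 2 mg daily for five days, is easiest, but deletion is more variable and less precisely timed. After the first week, a single maternal dose can give very little deletion in pup kidney. Liver and repeated doses may fare better, but check your gene's knockdown in one litter before relying on milk at P10.

The AAV is better if the pilot fails or tamoxifen itself disturbs your readout. Start with about 1 × 10¹¹ genome copies intraperitoneally in Cre-negative flox/flox pups, with AAV8-TBG-GFP in littermates. The vector dilutes as the liver grows, but the deletion is permanent.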